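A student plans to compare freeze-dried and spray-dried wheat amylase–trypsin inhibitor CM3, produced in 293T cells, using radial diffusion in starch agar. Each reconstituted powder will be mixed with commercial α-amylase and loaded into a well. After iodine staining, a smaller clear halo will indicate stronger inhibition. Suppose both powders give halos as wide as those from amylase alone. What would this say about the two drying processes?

Question 1: The usual reading is that both processes destroyed the inhibitor. What is wrong with that?

It assumes there was inhibition before drying. CM3 from 293T cells inhibits neither commercial α-amylase nor trypsin, so undried protein should also leave full-sized halos. Using agar does not change that. The cause is unknown, although missing partner subunits or an unsuitable enzyme source are possibilities.

Question 2: What should the student run first?

The student should load dilutions of fresh CM3 beside a native wheat preparation, with buffer and mock-purification controls. If CM3 specifically shrinks halos with increasing dose, the assay stays. If neither preparation does, the assay or reagents need attention. If only the native one does, circular dichroism comes next, with little helix pointing to misfolding.

Question 3: If the protein is helical, how can the powders be compared?

The first alternative to try is α-glucosidase, which this CM3 inhibits, with a known inhibitor as the positive control. The student should adopt it once fresh CM3 inhibits dose-dependently and deliberately damaged CM3 inhibits less.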